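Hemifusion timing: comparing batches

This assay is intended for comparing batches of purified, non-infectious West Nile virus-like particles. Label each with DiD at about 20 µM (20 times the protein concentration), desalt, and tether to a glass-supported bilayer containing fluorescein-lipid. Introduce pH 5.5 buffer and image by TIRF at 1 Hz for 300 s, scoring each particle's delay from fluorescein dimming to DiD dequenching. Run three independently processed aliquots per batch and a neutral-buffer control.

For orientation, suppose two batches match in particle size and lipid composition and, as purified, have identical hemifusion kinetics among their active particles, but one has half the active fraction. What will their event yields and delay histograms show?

Event yield reflects how many tethered particles can hemifuse, whereas the normalized delay histogram describes only those that do. The two are separable unless preparation or detection affects the batches differently.

The main concern is DiD itself. Self-quenching requires roughly several mole percent of dye, enough potentially to alter membrane packing and shift absolute delays. To create a difference between batches, however, loading would have to differ systematically. These particles match in size and lipid composition and receive the same dye-to-protein ratio. Inactive particles still contain protein and take up dye, so halving the active fraction does not double the dose on the active ones. Any perturbation, including broadening from uneven labelling, should be shared.

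The recording limits could also hide very fast or very slow events, but identical kinetics mean that both batches lose the same proportion.

The less active batch should therefore give about half as many events per labelled, tethered particle. For equal numbers of particles observed, its raw histogram will be about half as tall, with the same shape and mean delay. After normalization, the histograms should overlap within sampling noise, although their shared timing need not exactly equal that of unlabelled particles.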